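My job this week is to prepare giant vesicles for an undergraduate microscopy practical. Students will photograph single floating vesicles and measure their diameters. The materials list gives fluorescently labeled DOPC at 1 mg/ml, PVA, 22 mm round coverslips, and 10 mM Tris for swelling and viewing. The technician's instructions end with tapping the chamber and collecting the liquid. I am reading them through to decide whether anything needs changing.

The step worth a moment's thought is the release. Tapping causes trouble at around 150 mM NaCl, where vesicles develop as crowded hemispheres on the film and break away in clusters. That calls for sparse lipid and gentle pipetting. Our buffer, however, is just 10 mM Tris. DOPC grows in it as separate, closed spheres that a light tap sets free, so I will keep the technician's harvest.

My order of work will be as follows.

1. I will plasma clean the coverslips, spin on 5% PVA with a molecular weight of about 145,000, and let them dry for 30 minutes at 50°C.
2. Each will receive an even coat of lipid. Using 5 µl of our stock gives about 1.3 µg/cm², a reasonable amount to begin with.
3. They will spend at least two hours under vacuum to clear the solvent.
4. I will add 1 ml of Tris to each chamber and wait about an hour at room temperature.
5. I will view the film and then focus a few micrometers into the liquid, where I expect distinct spheres.
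6. During swelling, the students' viewing chambers will get five minutes with 3 mg/ml beta-casein so that the vesicles survive contact with the glass.
7. I will tap the growth chambers gently and share out the suspension with a cut tip.

Before class, I will examine one transferred sample for single vesicles, tens of micrometers wide, with clean outlines. I have no firm figure for yield, so that look will also tell me whether there are enough for everyone. Small vesicles or internal tubules would suggest that I had been too rough. Nothing about these conditions calls for a different way of detaching them, and the instructions can stand.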